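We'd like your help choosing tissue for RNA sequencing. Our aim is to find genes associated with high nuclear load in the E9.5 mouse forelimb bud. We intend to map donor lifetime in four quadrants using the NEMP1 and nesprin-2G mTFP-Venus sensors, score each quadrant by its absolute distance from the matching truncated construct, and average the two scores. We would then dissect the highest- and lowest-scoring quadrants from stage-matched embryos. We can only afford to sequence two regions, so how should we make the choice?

Each lifetime reflects how readily mTFP passes energy to Venus across a spring. Load separates the pair, lowers FRET and lengthens the lifetime, so truncated constructs usually read shorter than full-length ones. Both of your sensors do the reverse in mouse limb bud. They read shorter than their controls and shorten further when relaxed. Your distance score would therefore put the most relaxed quadrant on top and swap your sequencing labels.

1. Image the sensors, their truncated controls and donor-only embryos under identical conditions. The donor-only lifetime marks zero FRET, and a sensor lifetime below it demonstrates transfer.

2. Divide each sensor and truncated line between vehicle and 5 µM Y-27632 for 1 h in roller culture. This is the comparison that establishes force dependence.

3. Fit each whole field by Poisson likelihood, using a bi-exponential convolved with a Gaussian instrument response, or one exponential if that suffices. Fix the response and any very fast lifetime, which is probably autofluorescence, and then fit individual nuclei.

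4. Confirm that each control localises like its sensor and stays level across the quadrants. This supports the sensor's regional pattern, although it does not make the control a zero.

5. Compare group means, since sensor and control can have equal spread. Expect the drug to shorten each sensor while its control holds steady. Leave a sensor out of the ranking if neither it nor its control moves, or both move alike.

6. Rank quadrants by mean lifetime in vehicle, separately for each sensor. The reversal is unexplained, and if it comes from sensor clustering, regional changes in clustering could pass for changes in load.

Drop the distance score. Dissect the quadrant that ranks longest across the responding sensors and the one that ranks shortest, and label the libraries as higher and lower relative tension, respectively.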